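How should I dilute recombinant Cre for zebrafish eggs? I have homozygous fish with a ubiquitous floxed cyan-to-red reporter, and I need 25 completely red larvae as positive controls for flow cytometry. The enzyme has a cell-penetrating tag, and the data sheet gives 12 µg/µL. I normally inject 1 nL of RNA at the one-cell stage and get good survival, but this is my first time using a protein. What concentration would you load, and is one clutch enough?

Most people start by diluting to their usual RNA dose of 50–100 pg, and then get larvae that are perfectly healthy and still cyan. TAT-Cre needs ten to twenty times more, presumably because the embryo cannot make further copies of the enzyme as it does from RNA.

Load 1 µg/µL so that your 1 nL carries 1 ng. For your stock, that is 1 µL plus 11 µL of ultrapure water, mixed on ice the same day. Put it into the cell, because the tag will not get it there from inside the chorion.

Resist shaving the dose to protect survival. At 1 ng survival is usually close to that of controls, while 0.5 ng leaves most fish patchy. Serious losses come at around 10 ng, though the range between is poorly charted.

Expect around two thirds to be usable, so 50 injected eggs from one clutch should do. Keep uninjected and mock-injected siblings, and on day four choose evenly red larvae with no cyan. If your lot gives mostly healthy mosaics, go to 2 ng.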